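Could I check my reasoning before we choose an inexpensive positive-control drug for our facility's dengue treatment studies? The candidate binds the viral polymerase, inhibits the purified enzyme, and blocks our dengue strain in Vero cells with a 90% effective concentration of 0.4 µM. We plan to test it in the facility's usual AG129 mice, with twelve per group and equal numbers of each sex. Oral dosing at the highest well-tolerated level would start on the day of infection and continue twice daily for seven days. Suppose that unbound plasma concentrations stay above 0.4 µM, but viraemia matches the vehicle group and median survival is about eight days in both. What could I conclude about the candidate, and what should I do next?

Would this simply be underdosing? Not by the usual benchmark, since unbound plasma concentrations stayed above the EC90. Serum binding in the culture would, if anything, make that benchmark conservative. Treatment also began on the day of infection, and although twelve mice per group could miss a modest benefit, a useful positive control should give an obvious one.

Could the mice's missing interferon receptors explain it? I doubt it, because Vero cells make no type I interferon, and polymerase inhibitors can work in AG129 mice. Could the compound need activation that mice cannot provide? That is unlikely if the administered molecule itself inhibits the purified enzyme.

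What, then, am I assuming when I carry 0.4 µM from a dish into a mouse? I am assuming that the Vero activity comes from polymerase inhibition and holds in the cells that dengue infects in vivo. Binding, enzyme inhibition and antiviral activity are separate observations, and nothing stated shows that the first two cause the third.

How could they come apart? The compound might act in culture through a host pathway. Inhibition of pyrimidine synthesis is a plausible example, because it can suppress dengue strongly in medium with little uridine, yet be bypassed by circulating uridine in an animal. Alternatively, the compound might reach too little of its target in macrophages and dendritic cells, which plasma measurements would not reveal. Both are possibilities, not findings.

So what could you conclude? I would be confident that the candidate is unsuitable as a positive control in this model, with no room to raise the dose. You could not conclude that the polymerase was inhibited in the mice, or that it is a poor target.

What would I do next? I would set it aside and qualify a compound with established AG129 activity, such as NITD008, against vehicle, expecting clearly lower viraemia. As a precaution before committing any animals to the candidate, even for the first study, I would repeat its dose-response in mouse myeloid cells, with and without physiological uridine and with viability measured alongside. I suspect its Vero potency would not carry over, but I am unsure of the mechanism.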